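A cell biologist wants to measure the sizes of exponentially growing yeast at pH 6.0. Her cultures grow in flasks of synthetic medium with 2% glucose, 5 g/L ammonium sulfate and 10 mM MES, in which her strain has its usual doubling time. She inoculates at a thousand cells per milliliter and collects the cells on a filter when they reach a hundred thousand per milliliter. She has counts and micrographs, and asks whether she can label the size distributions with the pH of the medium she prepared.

The answer follows from how much biomass is made. Yeast releases roughly one proton per ammonium ion assimilated, and a gram of dry cells contains about 6 mmol of nitrogen. For small changes, we can therefore write:

Fall in pH ≈ 6 × new dry mass in g/L ÷ buffer capacity in mM per pH unit.

A dense batch culture makes grams of cells per liter, enough to overwhelm a light buffer. Since heavy buffering near neutrality can delay growth, such cultures benefit from 2.5 g/L each of ammonium sulfate and urea, which cancels much of the drift and lets very dilute citrate-phosphate suffice.

Her harvest density, however, is only 10⁸ cells per liter. At roughly 20 pg per cell, that is 0.002 g/L, which releases about 0.01 mM acid. Her MES absorbs about 5 mM per pH unit, so the predicted fall is a few thousandths of a unit. Even ten times as much acid from other metabolism would be negligible.

She can keep her medium, analyze the micrographs as usual and label the distributions pH 6.0.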